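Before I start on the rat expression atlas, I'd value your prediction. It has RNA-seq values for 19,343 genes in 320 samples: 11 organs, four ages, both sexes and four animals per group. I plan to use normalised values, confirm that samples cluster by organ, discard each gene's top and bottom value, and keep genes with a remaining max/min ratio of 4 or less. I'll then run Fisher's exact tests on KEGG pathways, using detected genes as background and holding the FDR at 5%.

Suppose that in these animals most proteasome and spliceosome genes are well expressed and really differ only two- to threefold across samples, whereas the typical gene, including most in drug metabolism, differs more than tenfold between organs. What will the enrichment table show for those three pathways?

Your cutoff and trimming are arbitrary, so it is fair to ask whether they would create the ranking. To do so, reasonable alternatives would have to reorder these groups, but fourfold sits between two- to threefold and more than tenfold. Dropping one value at each end cannot hide an organ difference represented by dozens of samples. Moderate changes would alter the list length and p-values while preserving the contrast.

Normalisation errors will not cancel completely between organs, because a few abundant transcripts take a large share of liver or muscle reads. Combined with noise, an extra spread of roughly 1.3- to twofold would push these genes past your cutoff. Some will be lost, but composition-aware normalisation should retain many, while typical genes still fail. Your background also includes weakly expressed genes that fail through counting noise alone. That favours well-expressed pathways and may inflate the odds ratios, but the stability here is real.

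Expect proteasome and spliceosome to be strongly enriched, near the top of the table and comfortably within 5% FDR. Spliceosome may have the smaller p-value because it has more genes. Drug metabolism will contribute few stable genes and will not be enriched, although a two-sided test may flag it as depleted.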